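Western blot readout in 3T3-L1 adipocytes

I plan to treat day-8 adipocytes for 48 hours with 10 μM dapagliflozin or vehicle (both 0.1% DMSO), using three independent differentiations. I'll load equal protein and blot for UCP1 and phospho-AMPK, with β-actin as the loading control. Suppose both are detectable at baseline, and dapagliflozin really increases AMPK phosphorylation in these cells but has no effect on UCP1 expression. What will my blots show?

I'll start with what the cells meet besides the drug. DMSO can affect adipocyte differentiation and signalling, but mostly at concentrations nearer 1% or above. Here it is 0.1%, added after differentiation, and identical in both arms. Any small solvent effect is therefore shared. To mislead me it would have to swamp the AMPK response or interact strongly with dapagliflozin, and neither is likely at this level.

What about harvesting? AMPK responds quickly to stress, so a long wait in glucose-free wash buffer could raise phosphorylation in both arms, while active phosphatases in the lysate could erase it. Either could narrow a real difference, but it would take slow or unprotected handling. A quick cold rinse and immediate lysis with phosphatase inhibitors should preserve the contrast.

Then I think about the fat these cells carry into the tube. Lipid can distort a protein assay and smear lanes, so I would take the clarified lysate from beneath the fat layer. Both arms are similarly differentiated, and β-actin would expose a sizeable loading error. Actin itself falls during adipogenesis, but most of that change is over by day 8, and I see no reason for this treatment to shift it enough to create or conceal a response.

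I therefore expect the blots to reflect the biology you have supposed. The phospho-AMPK band, at about 62 kDa, will be stronger with dapagliflozin than with vehicle. The UCP1 band, at about 32 kDa and probably faint in these cells, will be similar in both, as will β-actin at about 42 kDa. After normalisation, phospho-AMPK will be up and UCP1 unchanged across the three differentiations, within ordinary scatter. Adding total AMPK would let you express the increase as phosphorylation per unit of kinase.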